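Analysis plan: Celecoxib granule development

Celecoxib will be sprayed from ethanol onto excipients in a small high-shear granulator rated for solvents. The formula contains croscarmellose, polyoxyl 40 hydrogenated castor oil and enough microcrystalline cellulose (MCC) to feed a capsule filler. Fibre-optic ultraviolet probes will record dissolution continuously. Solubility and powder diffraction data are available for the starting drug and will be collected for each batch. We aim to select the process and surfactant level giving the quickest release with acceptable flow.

Rationale. The main factor will be whether MCC enters before or after drying. Varying only surfactant in an all-in-one granulation could leave every batch on a slow route, with perhaps half the achievable early release. Drying with MCC can also accelerate release, and results conflict between laboratories. Our starting recipe is supported only for ezetimibe, so comparisons will be two-sided.

Preparations.

1. We will dissolve one part drug with either 0.25 or 0.75 parts surfactant in minimal ethanol and work it into 2.5 parts croscarmellose alone.
2. Granules will be dried for a day at 40 °C and sieved to 0.3–0.85 mm.
3. Dry MCC will be added until Carr's index, 100 × (tapped density − bulk density) / tapped density, reaches about 20% or less. We will budget for ten parts.
4. Each formula will also be made with that amount of MCC present before drying, using the same sieve fraction. A dry blend will serve as the reference.

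Primary analysis. The endpoint is the percentage of assayed dose dissolved at ten minutes, with three independent batches per preparation and one common medium. Probe readings will be verified against filtered samples because suspended cellulose scatters light. We will estimate, with confidence intervals, the difference between routes at each surfactant level and each route's difference from the dry blend.

Supporting analysis. Solubility and drug crystallinity will not determine selection, since favourable values can accompany slow release. If routes have similar solubility but different rates, we will look for matrix-like aggregates by electron microscopy. We will also estimate cellulose crystallinity as 100 × (I22.5 − I18) / I22.5, using intensities at those 2θ angles with copper radiation. Neither observation would prove a cause.

Decision. Early dissolution will determine the route first and the surfactant level second. We will recheck the ranking if the medium, filler or granule size changes.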